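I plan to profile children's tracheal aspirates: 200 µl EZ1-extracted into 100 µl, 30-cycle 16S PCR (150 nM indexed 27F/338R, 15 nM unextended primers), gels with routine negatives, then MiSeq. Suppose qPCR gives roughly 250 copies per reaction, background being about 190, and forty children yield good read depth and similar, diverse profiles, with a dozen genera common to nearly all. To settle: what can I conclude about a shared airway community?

The key comparison is between 250 copies in a sample reaction and about 190 in the background. If that background comes from blanks carried through the same procedure, roughly three quarters of the template could be reagent DNA, leaving only about 60 copies attributable to the child. A 1.3-fold difference is also about 0.4 of a qPCR cycle, within ordinary variation at this copy number, so even that excess is uncertain.

For contamination to be a minor concern, samples would need to exceed background many times over. Here it is probably the main signal. Extraction and PCR reagents commonly carry DNA from a variety of bacteria, and every sample receives the same mixture. That would produce exactly these diverse, similar profiles with a dozen nearly universal genera. The short, unextended primers help scarce template amplify, but help contaminants equally.

Neither good read depth nor empty negative lanes would resolve this. Deep sequencing simply rereads the descendants of a few hundred molecules. A blank can fall below gel visibility and still yield a sequenceable library, and a PCR-only negative misses anything introduced during extraction.

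These results therefore cannot establish a shared airway community. The likeliest reading is that the common genera largely represent shared background, with airway bacteria near or below the method's detection limit, which does not show that the airways are sterile. The plan should include sequencing extraction blanks from each reagent lot, saline passed through collection equipment, and PCR negatives, whether or not they give bands, alongside a mock community diluted to similar input. Genera whose share rises as total load falls are likely contaminants. Only those clearly exceeding the blanks in absolute abundance, ideally confirmed by targeted qPCR, should be assigned to the aspirates. Concentrating more aspirate before extraction would improve the chance of finding them.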